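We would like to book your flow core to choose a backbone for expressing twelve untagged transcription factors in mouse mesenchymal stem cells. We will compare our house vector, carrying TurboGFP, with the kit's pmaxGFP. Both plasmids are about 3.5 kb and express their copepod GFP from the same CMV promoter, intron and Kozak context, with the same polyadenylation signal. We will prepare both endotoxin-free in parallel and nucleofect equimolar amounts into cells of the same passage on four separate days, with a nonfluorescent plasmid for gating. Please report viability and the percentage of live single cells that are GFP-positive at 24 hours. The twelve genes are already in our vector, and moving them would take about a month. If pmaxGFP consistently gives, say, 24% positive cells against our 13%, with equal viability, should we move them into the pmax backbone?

A consistent 24% against 13% over four days would be hard to blame on chance. Your plasmids match in size, dose and preparation, and the cells match in passage, so there is little reason to expect a large difference in delivery. Strong expression can kill the brightest cells and make the better vector look worse among survivors, but equal viability argues against much of that here.

What differs between the plasmids, then? The promoter, intron, Kozak context and polyadenylation signal are shared, which removes most of the usual reasons for one backbone to express better. The remaining bacterial sequences could matter, for example through their CpG content. But the reporters differ too. TurboGFP and maxGFP are related copepod proteins, and that does not establish that their coding sequences give equal translation, folding, stability or brightness in your cells.

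That matters because our cytometer calls a cell positive only when its fluorescence clears the gate. Mesenchymal stem cells are quite autofluorescent, and nucleofection delivers a wide range of plasmid doses, so many expressing cells may lie just below that boundary. A reporter that yields more signal by 24 hours could lift enough of them over it to turn 13% into 24%, with no backbone advantage at all. Your nonfluorescent control locates the gate but cannot correct for this, and fluorescence intensity would carry the same ambiguity.

Your transcription factors are untagged, so any advantage belonging to the GFP disappears when you replace it. You could spend a month moving twelve genes and express them exactly as well as before. I cannot say which explanation is right, but with the expression signals so closely matched, the reporter is a serious contender.

I would not move the genes on that result. Put your exact TurboGFP coding sequence into the pmax backbone, preserving the Kozak context, and book the four runs with that construct included. It costs you one cloning, and you would commit to the other twelve only if pmax keeps its advantage while carrying the same reporter.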